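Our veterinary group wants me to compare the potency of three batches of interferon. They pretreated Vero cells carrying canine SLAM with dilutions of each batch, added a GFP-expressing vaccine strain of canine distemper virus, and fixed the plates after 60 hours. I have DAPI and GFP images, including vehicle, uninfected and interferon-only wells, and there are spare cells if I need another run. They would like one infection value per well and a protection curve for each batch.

My first thought was to count nuclei in green areas, but distemper virus fuses these cells and then kills them. A dying syncytium may lose GFP and remain on the plastic, where I would score it as protected cells. Total nuclei might look normal too. Vehicle wells are probably furthest along, so the error would tend to understate protection. I need a way to see syncytia that does not depend on GFP.

1. I will check timing with the spare cells, following GFP, brightfield and Annexin V. This fading is known from mouse hepatitis virus in L929 cells, and I cannot assume the same schedule. Any repeat gets fixed at or just before peak GFP.
2. I will segment nuclei, making sure the size filter keeps big clumps, and measure GFP area above a threshold set on uninfected wells.
3. Most of my effort goes into finding syncytia in DAPI alone. I will join close nuclei with CellProfiler's SplitOrMergeObjects and filter by area or nuclear count. The settings must capture syncytia I have marked by hand, including dark ones, and almost nothing in uninfected wells of equal density.
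4. I will tabulate nuclei, GFP area, syncytium count and cluster area per imaged area. Cluster area matters because merging can reduce the count as infection advances.
5. Their single value will be the fraction of nuclei in either mask, each counted once. If packed nuclei cannot be separated, I will use DAPI-positive area throughout.
6. Protection will be 100 × (vehicle − treated) / (vehicle − uninfected), calculated for each infection measure with same-plate control means.

Before trusting the curves, I will overlay the masks and record the share of dark syncytia in each condition. An active batch should reduce both GFP and syncytia while preserving nuclei. The interferon-only wells will show whether treatment itself causes clumping. If much of the vehicle monolayer has detached, I will need an earlier plate.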